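How can one leaf be wetter than itself? Clip an infrared sensor to a wheat leaf, and certain indices report more water from below than from above. The faces probably differ in structure or composition, which alters reflectance at the wavelengths used to estimate water.

The general point is that a contrast between readings can come from anything the reading is sensitive to.

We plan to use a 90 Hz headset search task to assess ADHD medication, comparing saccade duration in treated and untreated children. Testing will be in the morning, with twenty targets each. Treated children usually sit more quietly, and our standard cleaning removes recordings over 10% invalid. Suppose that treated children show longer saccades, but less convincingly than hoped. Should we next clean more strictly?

Match the parts before deciding.

| Part | Leaf | Headset |
|---|---|---|
| Wanted | Water content | True saccade duration |
| Compared | Two faces | Two treatment groups |
| Suspected extra influence | Structure | Missing samples |
| Possible false claim | The underside is wetter | Treatment lengthens saccades |

Gaps probably shorten measured saccades, so quieter children could score longer just by being easier to track. A stricter cutoff may leave that imbalance in place, since it can matter even when most recordings lose under 1%.

You cannot select one level of loss as you would one leaf face, so put it in the model:

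- Compute percent invalid samples per child, compare groups by rank-sum test, and check for overlap.
- Fit group, age and sex, then add that percentage as a continuous covariate.
- Keep it even if medication reduces loss, because better tracking is no evidence of changed eye movements.
- Report both estimates with intervals. If the effect vanishes, state that these data cannot tell it apart from recording quality.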